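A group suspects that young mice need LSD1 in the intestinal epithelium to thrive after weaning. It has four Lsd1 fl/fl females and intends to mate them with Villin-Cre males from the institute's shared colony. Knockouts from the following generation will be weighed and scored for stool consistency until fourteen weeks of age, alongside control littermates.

Each crypt renews its own patch of lining, so a crypt that escapes recombination keeps supplying normal cells. Call the escaped fraction e. If mutant tissue works at a fraction m of normal, a simple model gives:

Total function = e + (1 − e) × m.

Growth depends on that total. If it meets the animal's needs, even badly defective mutant tissue goes unnoticed on the scale. The total reliably represents m only when e approaches zero.

The driver largely sets e. With the constitutive Robine line, Tg(Vil1-cre)20Syr, expect roughly 0.1 to 0.4 and healthy-looking mice. With JAX 021504, expect complete loss, poor weight gain and diarrhea. The group should therefore obtain JAX 021504, cross it to fl/fl, and cross Cre-positive fl/+ offspring to fl/fl again.

Compensation remains an inference, and results elsewhere are mixed, so measure e before expanding. Stain Swiss rolls of all three small intestinal segments and colon from several knockouts for LSD1, confirming that the stroma stains. Calculate e as positive crypts over scored crypts, per segment and mouse. If it is near zero, breed the cohort, start weighing by two weeks and recount at the endpoint.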